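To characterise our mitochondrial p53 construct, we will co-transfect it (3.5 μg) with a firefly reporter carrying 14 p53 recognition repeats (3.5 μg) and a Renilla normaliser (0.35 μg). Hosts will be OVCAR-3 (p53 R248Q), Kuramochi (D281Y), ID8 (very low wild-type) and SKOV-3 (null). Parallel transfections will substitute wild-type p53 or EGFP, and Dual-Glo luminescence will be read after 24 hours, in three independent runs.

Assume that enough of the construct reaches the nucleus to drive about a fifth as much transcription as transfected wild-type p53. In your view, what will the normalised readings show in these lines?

The construct should give a firefly-to-Renilla ratio above EGFP and well below wild-type p53 in all four lines. After subtracting the EGFP baseline, it should be roughly a fifth of the wild-type signal. For illustration, if EGFP reads 1 and wild type reads 51, the construct should read about 11.

A reporter with 14 recognition repeats is sensitive to transcriptionally active p53 in the nucleus, and 24 hours is enough for both the construct and luciferase to accumulate. The mitochondrial pool cannot drive this promoter directly, but the nuclear fraction will. Renilla corrects for differences in transfection and the number of surviving transfected cells.

Could the cells' own p53 produce a signal that gets credited to the construct? That would require substantial functional p53, which these hosts lack. SKOV-3 has none, and R248Q in OVCAR-3 and D281Y in Kuramochi are DNA-binding-domain mutants with little or no activity at normal response elements. ID8 could contribute a little, especially under transfection stress, but its very low level is small beside plasmid-driven expression. The EGFP wells also share that p53 and that stress, so the background is already measured. It does not change the interpretation.

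Absolute ratios and fold induction will differ between lines because expression and promoter activity differ. The mutant proteins may also dampen transfected p53 through mixed tetramers, but this applies to both the wild-type control and the construct's nuclear fraction. Comparisons should therefore be made within each line, as the design allows.

For each run, subtract the EGFP ratio from both p53 ratios and express the construct as a percentage of wild type. Values near 20% across the three runs would correctly show that the construct retains reduced but real nuclear transcriptional activity.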